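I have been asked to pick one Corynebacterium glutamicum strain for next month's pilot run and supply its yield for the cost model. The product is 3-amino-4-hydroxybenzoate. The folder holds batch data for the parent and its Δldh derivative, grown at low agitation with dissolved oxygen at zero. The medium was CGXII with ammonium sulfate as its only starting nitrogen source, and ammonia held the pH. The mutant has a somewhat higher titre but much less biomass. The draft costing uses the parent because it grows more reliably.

What catches my eye is that this recipe has no urea, and the base is also a nitrogen feed. A strain making little lactate calls for little ammonia. I could blame its growth on lost NAD+ regeneration, but urea can bring a Δldh strain from about half the parent's biomass to nearly normal growth. Costing now could commit us to the weaker producer.

First I will divide titre by dry biomass at a common time. The mutant leads on that and on absolute titre, so it stays on the shortlist.

Next I will pull the base logs and estimate dosed nitrogen in g/L as 14 × (lactate + acetate + 2 × succinate), with acids in mol/L. Even ample ammonium would not settle the matter, because urea also releases CO2, which might help regenerate NAD+ through succinate formation.

The essential job is to run both strains with and without 5 g/L filter-sterilised urea, in replicate, keeping the ammonium sulfate. If I get only one mutant vessel, it gets urea. Agitation, aeration and volume must match, since a zero oxygen reading does not define supply. I need acid ready for an early pH rise, and records of ammonia delivered, residual ammonium, organic acids and amino acids.

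I am looking for growth and glucose uptake close to the parent's, with the product advantage surviving. The mechanism is unproven, the evidence is narrow and the dose is not optimised, so I need to see this in our strain.

If it holds, I will compare both strains in fed-batch in the same urea medium and choose on titre, yield and volumetric productivity. Those figures go into the cost model, since the per-biomass lead will probably overstate the gain. I will also remeasure succinate and acetate, which may exceed the parent's and raise purification costs. Until then, the costing is provisional.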